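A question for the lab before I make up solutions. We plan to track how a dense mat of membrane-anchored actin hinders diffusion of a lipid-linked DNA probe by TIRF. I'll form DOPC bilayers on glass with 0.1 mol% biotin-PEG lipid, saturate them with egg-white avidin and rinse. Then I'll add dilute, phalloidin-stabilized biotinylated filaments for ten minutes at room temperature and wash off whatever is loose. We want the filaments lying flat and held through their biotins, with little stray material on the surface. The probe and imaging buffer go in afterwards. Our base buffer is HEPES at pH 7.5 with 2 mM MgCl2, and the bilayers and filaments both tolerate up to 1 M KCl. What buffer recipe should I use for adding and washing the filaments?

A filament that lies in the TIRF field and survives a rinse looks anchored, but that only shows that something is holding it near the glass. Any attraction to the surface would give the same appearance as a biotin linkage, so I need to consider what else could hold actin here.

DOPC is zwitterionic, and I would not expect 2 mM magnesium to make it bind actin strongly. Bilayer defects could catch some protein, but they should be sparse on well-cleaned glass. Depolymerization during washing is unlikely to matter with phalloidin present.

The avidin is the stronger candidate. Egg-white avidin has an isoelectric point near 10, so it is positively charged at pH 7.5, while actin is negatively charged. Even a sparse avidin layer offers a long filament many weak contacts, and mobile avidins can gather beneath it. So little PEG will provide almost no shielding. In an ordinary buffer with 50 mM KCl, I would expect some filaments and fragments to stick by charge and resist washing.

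Could that same attraction be what gets the filaments anchored in the first place? A long, stiff filament has to lie close to the membrane before its biotins can engage, and positive avidin would help it settle there. High salt would spare bonds already made, yet it might leave new filaments hovering without making any. Tolerating 1 M KCl says nothing about whether the components will join in it.

From the stated facts I can only call this a risk. Its severity has been measured, though the evidence is slim, and cannot be calculated here. On avidin, molar salt tends to leave the surface almost empty after ten minutes, while about 50 mM gives abundant flat filaments quickly. Switching between TIRF and widefield would show whether filaments are attached or merely floating nearby.

I would make up 20 mM HEPES-KOH at pH 7.5, 2 mM MgCl2 and 50 mM KCl, and use it to load the filaments and wash away loose material. Inspect the mat in both illumination modes before adding the probe, and include a chamber with biotin-blocked avidin to measure how much is held by charge alone. I fully expect a dense layer, although its specificity remains uncertain until that control is seen.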